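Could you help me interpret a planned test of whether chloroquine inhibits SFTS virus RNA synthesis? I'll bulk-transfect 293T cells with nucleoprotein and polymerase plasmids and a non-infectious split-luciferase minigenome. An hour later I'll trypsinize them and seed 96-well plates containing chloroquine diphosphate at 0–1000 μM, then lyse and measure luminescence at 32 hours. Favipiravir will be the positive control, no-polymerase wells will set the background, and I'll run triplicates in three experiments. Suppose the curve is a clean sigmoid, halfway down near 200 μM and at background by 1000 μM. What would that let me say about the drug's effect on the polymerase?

At face value, chloroquine inhibits viral RNA synthesis with an IC50 near 200 μM. But luminescence also needs living, translating cells. Chloroquine accumulates in lysosomes and typically becomes toxic over a day or two at roughly tens to low hundreds of micromolar, and 1000 μM should kill most 293T cells. Cell death alone could give your clean sigmoid, and neither favipiravir nor the no-polymerase wells would reveal it. Measure viability and a polymerase-independent reporter at the same doses and time, looking for minigenome inhibition well before either falls. As it stands, the curve most likely reflects toxicity and supports no claim about the polymerase.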